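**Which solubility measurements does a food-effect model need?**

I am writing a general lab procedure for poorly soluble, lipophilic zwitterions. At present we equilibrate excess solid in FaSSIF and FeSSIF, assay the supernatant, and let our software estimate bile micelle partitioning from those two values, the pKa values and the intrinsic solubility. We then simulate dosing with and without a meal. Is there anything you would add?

**Best answer**

I would add a matched pair of media containing oleic acid and cholesterol. Standard recipes omit fatty acid, which can cut fasted solubility by about half for such molecules. Leaving it out can make fasted exposure look too high and the meal effect too small.

1. Keep your standard media, with taurocholate/phosphatidylcholine at 3/0.75 mM fasted and 15/3.75 mM fed.
2. Make duplicates containing oleic acid/cholesterol at 0.53/0.027 mg/mL fasted and 6.5/0.72 mg/mL fed.
3. Assay fasted media at pH 6.5 and fed media at pH 5, 6.5 and 7, since the fed shift can reverse with pH.
4. Estimate neutral and ionized partition coefficients once per pair, beginning with fasted pH 6.5 and fed pH 5. Never pool the pairs, because the usual equation cannot distinguish media with equal bile salt and pH.
5. Inspect the fasted residual, then simulate both states with both sets.

Provisionally prefer the supplemented set and test it against fasted clinical data, or report both if you have none. Fed agreement proves little when permeability limits fed absorption. This advice has a narrow evidence base, so establish the direction for each compound.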